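A detector cannot tell you who sent a signal, so a varying background looks like a varying target.

Take gels of silk and tissue matrix, where rising fluorescence tracks crosslinking. The matrix has its own glow, which fades when the reaction starts, possibly from oxidation. That loss masks part of the rise.

Or take NMR of fecal extracts. A broad background, probably macromolecules, lifts the metabolite peaks by different amounts in different samples, and can create false group differences. The physics differs, but each measurement has an uncounted contributor.

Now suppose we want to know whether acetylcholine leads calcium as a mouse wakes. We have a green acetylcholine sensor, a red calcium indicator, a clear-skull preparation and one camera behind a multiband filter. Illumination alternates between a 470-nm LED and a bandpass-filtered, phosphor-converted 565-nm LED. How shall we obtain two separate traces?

Our camera also admits a second contributor, whose changes would pass for calcium. The green sensor is our matrix, our shifting baseline. Appearing in both traces, it would favour correlation at zero lag, and we might miss a real delay.

Happily, we can stop this background at its source. That 565-nm LED also emits around 425 nm, and the violet can escape its bandpass and excite the green sensor. So put a 450-nm longpass in that beam. Image a green-only specimen both ways, where a loss exceeding normal filter attenuation tells you there was a leak. Do this before you unmix or measure any lag.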